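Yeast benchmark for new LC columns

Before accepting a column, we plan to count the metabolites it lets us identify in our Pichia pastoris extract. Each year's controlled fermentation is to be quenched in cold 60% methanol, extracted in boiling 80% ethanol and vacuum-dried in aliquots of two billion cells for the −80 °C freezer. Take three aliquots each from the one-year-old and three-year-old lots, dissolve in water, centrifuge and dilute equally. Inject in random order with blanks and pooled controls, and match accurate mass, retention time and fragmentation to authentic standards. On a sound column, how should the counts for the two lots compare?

My first thought is whether two extra years in the freezer could remove compounds from the list. Degradation needs enzymes, mobile water or reactive oxygen, along with enough warmth for reactions to proceed. Boiling ethanol inactivates nearly all the enzymes, drying removes most of the water, and −80 °C slows the remaining chemistry enormously. Reduced thiols, NADPH and some CoA esters could still decline, but they are more vulnerable during extraction, drying and redissolving, which both lots undergo.

I also need to consider how much loss a count would notice. A metabolite disappears only when its signal becomes too weak to give a matching peak and fragment spectrum. Two billion cells provide plenty of material, and most amino acids, nucleotides, organic acids and sugar phosphates should remain identifiable even if their concentrations halved. A substantially lower count would require severe losses across many chemical classes, which I find unlikely in sealed, dry aliquots. I would expect storage to cost a few labile or marginal compounds at most.

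The lots also come from different fermentations, so I can't attribute any difference to age alone. Growth and leakage during methanol quenching will vary somewhat and shift concentrations. However, the same yeast grown under controlled conditions makes essentially the same core metabolites, and equal cell numbers and dilution keep the loading and ion suppression comparable. Again, only compounds near the detection limit should come and go.

On a sound column, I therefore expect nearly the same count from both lots, roughly within 5 to 10 per cent, with largely overlapping lists and no marked deficit in the three-year-old material. Peak areas will differ more than the counts do. I would use the benchmark as planned, and if both lots gave unusually low counts, I would examine the column and instrument first.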